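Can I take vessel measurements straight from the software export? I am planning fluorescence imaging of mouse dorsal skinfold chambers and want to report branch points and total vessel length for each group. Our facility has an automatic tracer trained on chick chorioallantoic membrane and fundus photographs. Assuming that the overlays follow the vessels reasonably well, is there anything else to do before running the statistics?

Best answer: Have one person count the branch points by hand. A tracer with that training can report up to about ten times the manual count in chambers, even when its lengths are similar and its overlay looks only slightly overmarked. This is known for IKOSA CAM v3.2.0, without extra training, in untreated C57BL/6J chambers, so other software or treated vessels call for a check.

The likely reason is that it draws thick vessels as meshes and marks some junctions repeatedly. Part of the gap could also come from people omitting capillaries and defining junctions differently.

1. Write down which vessels count, especially whether capillaries do.
2. Give every image to the same rater, because even people trained together count systematically differently.
3. Trace the vessels, skeletonize the tracing and count its junctions. Allow about twelve minutes per image. This is workable, although it is not proven more accurate.
4. Run the software on identical regions in representative images from every group, and compare length and branches separately.
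5. Inspect the overlays, beginning with the widest vessels. Tally junctions inside a lumen, duplicates, traced artifacts and misses.

Automated branch counts are reasonable only if they stay close to yours in every group, including your most densely branched images. If false junctions dominate and you still want automation, retraining on chamber images is the first thing to try, after which you repeat the comparison on fresh images.

Do not rescue the export by dividing by ten or subtracting a constant. The ratio depends on who traces, and the gap grows with the count. A treatment that widens vessels could also appear to add branches.

For your study, run the branching statistics on the hand counts, and take length from the export once it agrees with your tracings.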